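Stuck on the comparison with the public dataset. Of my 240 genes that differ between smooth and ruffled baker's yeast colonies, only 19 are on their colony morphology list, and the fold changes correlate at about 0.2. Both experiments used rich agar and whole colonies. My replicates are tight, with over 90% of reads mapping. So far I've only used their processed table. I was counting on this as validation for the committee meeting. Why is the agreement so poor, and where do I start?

My best bet is that the experiments measure different contrasts. Smoothness itself can change expression very little, whereas deleting FLO11, and possibly repressing it, can shift many genes, including its own regulators. Equally smooth strains can therefore have very different expression changes, and strain background, colony age and carbon source add more. Your tight replicates and good mapping argue against noisy data on your side.

Start with an hour on their methods and table. Check which strains were compared, at what age, and whether their list was filtered, for example to genes shared across several mutants. Convert both tables to systematic ORF names, confirm the fold change direction, and keep only genes measured in both. Then test the overlap: with 6,000 genes and a list of 100, you'd expect four by chance, whereas a list of 500 would give twenty.

Next, run their raw counts or reads through your pipeline using the closest matching contrast. Test whether their genes shift together in your ranked results with GSEA. If agreement improves, processing or cutoffs were responsible. If it doesn't, biological differences are more likely. Inspect FLO11 in both: if it is deleted or strongly repressed in only one, that list may partly reflect Flo11 loss rather than shape.

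For the committee, present this as a comparison across backgrounds or conditions, with any shared genes as a candidate core response, though not necessarily to shape. Better validation would be qPCR of six to ten genes in freshly grown colonies, ideally including an independent smooth isolate.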